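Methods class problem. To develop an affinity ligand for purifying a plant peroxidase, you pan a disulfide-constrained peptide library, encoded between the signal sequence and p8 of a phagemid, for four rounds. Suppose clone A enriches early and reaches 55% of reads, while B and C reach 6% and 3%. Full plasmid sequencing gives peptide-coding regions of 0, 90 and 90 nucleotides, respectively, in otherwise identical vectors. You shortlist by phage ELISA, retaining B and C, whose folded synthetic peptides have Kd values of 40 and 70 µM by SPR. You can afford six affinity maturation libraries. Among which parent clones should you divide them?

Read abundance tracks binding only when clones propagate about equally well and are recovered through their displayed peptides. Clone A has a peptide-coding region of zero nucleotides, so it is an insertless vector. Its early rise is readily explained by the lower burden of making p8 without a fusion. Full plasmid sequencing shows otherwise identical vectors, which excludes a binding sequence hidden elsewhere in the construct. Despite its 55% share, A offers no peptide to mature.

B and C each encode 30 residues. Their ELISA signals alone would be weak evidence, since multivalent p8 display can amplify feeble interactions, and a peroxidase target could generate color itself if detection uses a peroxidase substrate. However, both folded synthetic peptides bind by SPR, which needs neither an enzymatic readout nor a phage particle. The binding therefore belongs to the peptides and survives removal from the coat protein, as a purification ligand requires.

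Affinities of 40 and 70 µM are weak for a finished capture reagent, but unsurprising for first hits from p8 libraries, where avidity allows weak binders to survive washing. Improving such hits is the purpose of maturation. Could the ELISA shortlist have discarded a still weaker binder in A that would eventually outperform them? That would be worth considering for a dominant clone with an insert, since a negative assay only places binding below its detection limit. The case against A, however, rests on its sequence. A more sensitive assay could not reveal a peptide that is not encoded, and inserting random residues into that vector would amount to starting a new naive library.

The remaining choice is how to weight B and C. Their Kd ratio of 1.75 corresponds to about 0.3 kcal/mol, less than a single favorable substitution can supply. The twofold difference in reads is no better a guide, given that an insertless clone outran them both. Neither number establishes which peptide has more scope for improvement, and concentrating on one would risk a dead end for very little head start.

The shortlist stands. The six libraries should be divided between B and C, three each.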